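# Stimulating basophils in mouse lung digests

In unsorted mouse lung digests, the anti-FcεRIα antibody MAR-1 at 1 µg/mL induces IL-4, oncostatin M (OSM) and leukemia inhibitory factor (LIF) without priming or enrichment. The same dose of the anti-CD200R3 antibody Ba13 leaves their release at control levels. Ba13 alone can therefore make a responsive preparation look inactive, so choose MAR-1.

Results differ between labs, so when setting up this assay, split one digest among MAR-1 at 1 µg/mL, Ba13 at 1 µg/mL and a higher dose, and matched isotypes, then measure IL-4 and your target cytokine at 3 hours. Ba13 is usable if either dose works, while failure of both antibodies calls for checking basophil numbers, viability and the ELISA.

Why Ba13 fails is unknown. Lung basophils express Cd200r3 RNA, but RNA in separate preparations does not establish surface protein on your digested cells. Dose, antibody lot or digestion could be responsible, so confirm Ba13 binding before calling the receptor unresponsive.

Timing also matters. After MAR-1, all three cytokines are elevated at 3 hours. By 24 hours, background is higher and only IL-4 and OSM remain elevated.

1. Digest perfused, minced lung in supplemented DMEM with 1.6 mg/mL collagenase IV and 100 µg/mL DNase I for 45 minutes at 37°C, passing it through an 18-gauge needle at 30 minutes.
2. Filter at 70 µm and lyse red cells. Count basophils and other FcεRIα-positive cells, including mast cells, by flow cytometry.
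3. Plate one million cells per well in 96-well plates in DMEM with serum, conventionally 200 µL.
4. Add MAR-1 at 1 µg/mL. Give every group its own unstimulated and isotype wells, because house dust mite exposure can raise basal OSM.
5. Collect supernatants for ELISA at 3 hours, taking IL-4 above isotype as evidence of activation.

Other cells may contribute cytokines, and some neutrophils express Osm RNA, so deplete or purify basophils before attributing release to them.

The antibody difference applies to collagenase-digested lungs from naive C57BL/6 mice, and MAR-1 also works after house dust mite or Alternaria exposure. Check before relying on either result in other strains or tissues. Ba13 remains an established activator of other basophil preparations.

By default, stimulate lung digests with MAR-1 at 1 µg/mL alongside isotype controls, and collect at 3 hours.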